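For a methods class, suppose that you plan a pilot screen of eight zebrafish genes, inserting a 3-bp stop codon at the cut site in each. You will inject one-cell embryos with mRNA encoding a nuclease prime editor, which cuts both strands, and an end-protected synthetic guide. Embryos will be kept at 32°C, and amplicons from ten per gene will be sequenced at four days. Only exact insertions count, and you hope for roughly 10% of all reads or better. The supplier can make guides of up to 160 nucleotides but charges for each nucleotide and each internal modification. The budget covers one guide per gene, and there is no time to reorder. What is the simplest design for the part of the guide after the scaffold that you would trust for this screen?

The cheapest extension would contain just a primer-binding site and three nucleotides templating the stop. Because your editor cuts both strands, end joining can capture that insertion without homology.

However, this relies on reverse transcription ending after the third base, and nothing in that guide makes it stop there. The enzyme can continue into the scaffold, and end joining may retain the extra bases. You could see abundant editing but few exact insertions. End protection limits degradation and does not prevent this read-through.

An internal blocking modification could define the endpoint, but it costs extra and still leaves you dependent on clean end joining in embryos that readily use microhomology-mediated repair. A short homology arm instead lets the new strand pair with the other side of the break, setting the junction and allowing a scaffold-derived tail to be trimmed. With no chance to reorder, that seems worth about a dozen ordinary nucleotides.

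Other additions are harder to justify. A protective 3′ structure largely duplicates your chemical protection. A PAM mutation is unnecessary because three bases inserted in the seed should strongly reduce recutting. A long primer-binding site offers little at 32°C and encourages pairing with the spacer.

I would order, reading onward from the scaffold, about 13 nucleotides templating homology to the PAM-containing side of the cut, three templating the stop, and a primer-binding site of about 10 nucleotides. That makes 13 + 3 + 10 = 26 nucleotides, with your planned end protection and no internal modifications. Before ordering, check that each cut falls between codons, since an out-of-frame stop triplet will generally not terminate translation.

I am moderately confident that this will give a higher proportion of exact insertions than the unmodified, homology-free design. Around 10% of all reads is plausible at good targets, but expect plenty of indels and some of the eight genes to fall short.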